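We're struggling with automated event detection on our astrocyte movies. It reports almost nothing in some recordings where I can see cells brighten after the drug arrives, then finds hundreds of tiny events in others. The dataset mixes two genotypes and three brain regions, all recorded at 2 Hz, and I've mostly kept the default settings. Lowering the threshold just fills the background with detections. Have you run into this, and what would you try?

My best bet is that you have two problems: slow responses are being absorbed into the baseline, and noise is being counted as small events. Many detectors use a moving baseline, so a rise lasting a minute can largely vanish before any threshold is applied.

To check, draw ROIs on a few obvious responders in Fiji and plot their raw traces against the detector's baseline or corrected output. Then overlay the detections on one of the overactive movies.

- If the baseline follows the response, use the pre-drug period as F0, or lengthen the window to several times the response duration. Estimate noise from pre-drug frames too, since a large response can inflate it.
- If detections are scattered specks lasting one or two frames, they're probably noise. Start with Gaussian smoothing at a sigma of one pixel, a threshold of three noise standard deviations, a minimum duration of four frames and a minimum area around 5 µm². Mask unlabelled background, and check pixel sizes, since defaults are often in pixels.
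- If detections tile a cell that brightens all at once, one response is being fragmented, so increase smoothing or merging.
- If they appear simultaneously along bright edges, register the movie and crop its borders. Exclude stretches with focus shifts.

Your 2 Hz rate is fine for drug responses, although you'll miss the briefest microdomain events.

Tune on about a dozen hand-marked movies covering both genotypes and all three regions, including dim and bright examples, with the labels hidden. Test on a few others, then freeze the settings. Scaling the threshold to each movie's noise is fine, but tuning by group could manufacture a difference. Compare baseline brightness and noise between groups for the same reason.

If detection stays unreliable, measure the drug response as ΔF/F area under the curve in cell or territory ROIs, which suits widespread rises better anyway, and reserve event detection for spontaneous activity.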